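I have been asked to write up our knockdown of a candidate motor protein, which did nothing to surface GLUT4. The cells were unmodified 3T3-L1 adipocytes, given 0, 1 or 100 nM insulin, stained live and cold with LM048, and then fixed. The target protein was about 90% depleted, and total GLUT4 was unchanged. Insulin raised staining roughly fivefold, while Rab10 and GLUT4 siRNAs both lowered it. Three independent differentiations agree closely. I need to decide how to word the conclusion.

When would I distrust a negative like this? The worrying case is a line expressing tagged GLUT4 on top of its own. Such a reporter can localise properly and respond to insulin while missing knockdowns that disturb the native transporter. That calls for comparing a panel of regulators in reporter and parental cells, with transferrin receptor as a control cargo.

These cells carry no construct, though. LM048 recognises the outside of their own GLUT4, so I already have the measurement against which a reporter would be judged. There is nothing to qualify, and the ordinary analysis applies.

The loss of staining with GLUT4 siRNA supports antibody specificity, and Rab10 shows that the assay can detect a trafficking defect. I will divide the candidate's signal by the non-targeting signal at each dose, within each differentiation, and report the mean with its confidence interval. My conclusion will be that about 90% depletion had no detectable effect on surface GLUT4 under these conditions. Residual protein or redundancy remain the usual caveats, and I can start writing.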